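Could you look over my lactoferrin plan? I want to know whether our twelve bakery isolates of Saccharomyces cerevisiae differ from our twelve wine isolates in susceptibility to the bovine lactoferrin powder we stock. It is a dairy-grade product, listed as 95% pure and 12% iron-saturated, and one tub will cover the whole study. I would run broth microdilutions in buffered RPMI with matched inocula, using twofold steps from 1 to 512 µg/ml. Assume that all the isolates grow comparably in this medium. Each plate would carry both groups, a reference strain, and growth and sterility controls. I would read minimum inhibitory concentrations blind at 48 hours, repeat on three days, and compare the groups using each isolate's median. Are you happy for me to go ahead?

What you will write down is the lowest concentration of powder that keeps a well clear at 48 hours. To get there, the powder has to dissolve, something in it has to inhibit the yeast, and uninhibited yeast has to grow enough to be seen. Let's see whether any of that could separate bakery from wine isolates without a difference in susceptibility.

My first thought is the other 5%. At your top dose that is about 26 µg/ml of unspecified material, and milk contains other antimicrobial proteins and peptides, so it could contribute. That would matter if you were attributing the effect to lactoferrin itself. But you are asking about the powder you stock, and every isolate meets the same tub, so anything active in it belongs in the answer.

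Then there is iron. I know lactoferrin can inhibit yeast by withholding it, so a saturated product or an iron-rich broth could hide the effect. Yours has most of its binding capacity free, though, and standard RPMI has no added iron. Isolates might differ in how well they store or scavenge iron, but that would be a real reason for differing susceptibility under these conditions.

Could a well stay clear just because an isolate is slow or was seeded thinly? Comparable growth and matched inocula remove that explanation. A dilution error or an odd day would affect both groups, since they share plates, and the reference strain would help reveal it. Blind reading keeps expectations out of the borderline calls.

That leaves the scale. Twofold steps could miss a small shift, and endpoints might fall outside the range, but I have no reason to expect that across such a broad span, and it would be obvious on the first plates. Taking each isolate's median also correctly gives you twelve observations per group, without counting repeat days as extra isolates.

I am confident that this design measures what you want to know about these two collections. Yes, go ahead as written.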